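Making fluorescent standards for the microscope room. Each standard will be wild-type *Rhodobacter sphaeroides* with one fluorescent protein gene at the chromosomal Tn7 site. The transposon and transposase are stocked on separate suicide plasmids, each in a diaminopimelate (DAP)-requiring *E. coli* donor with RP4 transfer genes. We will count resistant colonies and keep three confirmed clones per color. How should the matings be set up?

1. Grow a DAP-requiring helper carrying pEVS104 as well. The two donors alone can give no colonies in this host, despite their RP4 machinery. The helper recovers integrants, for reasons unknown.
2. Mix recipient, transposase donor, transposon donor and helper at 5:1:2:2, each at OD600 3. Pellet and mate on DAP agar, starting with 4 hours at 30°C.
3. Select without DAP to remove *E. coli*, then confirm by junction PCR.
4. If colonies are scarce, pre-express tnsABCD in the recipient from pTNS++, which substantially outperforms two-donor mating. Deliver the transposon, then cure pTNS++.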